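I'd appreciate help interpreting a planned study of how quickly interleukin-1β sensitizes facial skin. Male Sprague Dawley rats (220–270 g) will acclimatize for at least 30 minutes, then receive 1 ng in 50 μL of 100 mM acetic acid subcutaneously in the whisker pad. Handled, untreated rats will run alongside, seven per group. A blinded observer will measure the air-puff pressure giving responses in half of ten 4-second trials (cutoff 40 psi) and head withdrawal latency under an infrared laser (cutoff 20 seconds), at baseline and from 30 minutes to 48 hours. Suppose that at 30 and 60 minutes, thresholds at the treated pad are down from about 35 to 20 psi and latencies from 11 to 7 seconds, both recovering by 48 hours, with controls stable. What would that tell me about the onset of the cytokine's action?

Let's list what the treated rats get that the controls don't: a needle, 50 μL of fluid, 1 ng of cytokine and 100 mM acetic acid. Both groups get handling, air puffs and laser heating, so stable controls let us set aside sensitization from repeated testing.

Could the puncture and swelling be enough? We would expect brief, mild tenderness from that volume of a neutral solution, which is unlikely to lower thresholds by about 40% for an hour.

Now we come to the solvent. Unbuffered 100 mM acetic acid has a pH near 2.9 and is about 0.6%, the concentration used to provoke pain in writhing tests. Acid activates acid-sensing ion channels and sensitizes the heat receptor TRPV1, so it can affect both our readouts. Would the tissue simply neutralize it? We are injecting 5 μmol, while an equal volume of tissue fluid holds roughly 1.2 μmol of bicarbonate, so local buffering is initially overwhelmed. The pH may recover within minutes, but injury and inflammation can last hours and may release the rat's own interleukin-1β. The vehicle alone could therefore plausibly give early hypersensitivity that resolves by 48 hours. The cytokine can also act quickly, so timing won't separate them.

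We could conclude that this injection sensitizes the pad within 30 minutes, but we could not assign that onset to interleukin-1β. To do so, we should dilute the cytokine into neutral phosphate-buffered saline with a little low-endotoxin carrier protein and compare it with an identical vehicle injection. If the acid must stay, we need an acid-only group, and we would then be measuring what the cytokine adds in irritated skin. Onset is when the cytokine and vehicle curves separate, and since the drop is already present at our first reading, we should add readings at about 10 and 20 minutes.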